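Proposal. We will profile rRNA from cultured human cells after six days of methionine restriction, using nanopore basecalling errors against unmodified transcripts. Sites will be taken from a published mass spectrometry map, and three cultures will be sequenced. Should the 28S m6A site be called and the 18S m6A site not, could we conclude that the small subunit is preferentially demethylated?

Review. This argument takes the expected signals from one technique and the missing signals from another. Techniques have different blind spots, so the gap between them can look like biology. Even two targets with the same chemistry need not be equally visible.

If the 18S site never registers in this pipeline, fully methylated cells would give exactly the proposed result, and the subunit preference would be fictitious. E. coli offers a warning: with RNA002 and ELIGOS, m6A2030 is normally called and m6A1618 is not, so only a missing A2030 call suggests reduced methylation. That contrast is unexplained, and the evidence across labs is mixed. It justifies a check in human cells without predicting which site, if either, will be hidden.

Please judge each absence against that site's detectability in unrestricted cells. Process them identically, tune thresholds on their known sites, and inspect about five nucleotides around each adenosine in both directions. If they also lack the 18S call, report it as undetermined. If they show it and well-covered restricted samples don't, report a candidate reduction, check whether the error rate approaches the transcript's, and confirm by SELECT before claiming any preference.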